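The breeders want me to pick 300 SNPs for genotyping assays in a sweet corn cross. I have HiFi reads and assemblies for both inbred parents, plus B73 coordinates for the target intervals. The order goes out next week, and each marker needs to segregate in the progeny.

A rushed list would waste assays on nonexistent SNPs, because parental sequence missing from B73 yields reads that map convincingly inside trusted intervals. I will simulate each parent at 10-fold and 30-fold coverage and score calls against assembly-derived variants, with and without restricting reads to those originating mostly in one-to-one regions. If restriction repairs precision and ends its decline with depth, my candidates need rechecking. I will favor minimap2, expecting lower F1 from Winnowmap2 despite their equivalence in humans, but will test both because that ranking is tentative.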